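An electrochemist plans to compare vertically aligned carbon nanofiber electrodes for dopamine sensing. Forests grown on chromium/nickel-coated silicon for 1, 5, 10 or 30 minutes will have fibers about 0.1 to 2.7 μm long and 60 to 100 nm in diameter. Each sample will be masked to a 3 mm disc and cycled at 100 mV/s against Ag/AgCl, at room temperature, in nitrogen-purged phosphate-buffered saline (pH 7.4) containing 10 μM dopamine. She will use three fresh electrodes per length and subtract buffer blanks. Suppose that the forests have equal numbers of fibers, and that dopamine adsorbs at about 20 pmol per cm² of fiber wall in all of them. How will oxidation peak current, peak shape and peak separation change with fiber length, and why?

I have three sources of current to compare: dopamine diffusing to the disc, adsorbed on the walls, and trapped between fibers. Diffusion depends on the shared 0.071 cm² footprint, giving roughly 0.4 μA at most for every length.

Trapped volume grows with length, so it won't cancel, and it could mimic adsorption by giving symmetric, closely spaced peaks. But 2.7 μm of 10 μM solution holds at most 2.7 pmol per cm² of footprint. If I assume roughly 10 fibers per μm², each 80 nm wide, the walls have seven times the footprint area and hold about 140 pmol per cm² of footprint. Trapped dopamine adds only about 2%, and would need gaps of tens of micrometers to compete.

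Would loading time cancel? Not entirely, since longer forests need more dopamine, which takes roughly tens of seconds to minutes to arrive. The stated equal coverage settles that here, though in practice I'd let each electrode equilibrate before scanning.

I therefore expect oxidation current to rise roughly linearly with wall area, and hence approximately with length, from several tenths of a microampere to a few microamperes at my assumed density. The shortest forests should show a tailing, largely diffusional peak, with separation of around 30 mV or more depending on kinetics. Longer forests should give more symmetric, bell-shaped peaks with smaller separation, because adsorbed dopamine increasingly dominates and needs no diffusion to react. Finite kinetics will keep the separation above zero.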